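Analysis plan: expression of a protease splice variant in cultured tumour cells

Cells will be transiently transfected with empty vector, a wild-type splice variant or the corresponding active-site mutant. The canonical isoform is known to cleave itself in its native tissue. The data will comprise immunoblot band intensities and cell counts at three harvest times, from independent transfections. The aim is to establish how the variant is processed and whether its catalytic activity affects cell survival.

Fragments will be attributed to the construct's activity only to the extent that they decline in the mutant. We will not assume an intact mutant, because it remains a potential substrate for cellular proteases and splicing may alter autolysis. In melanoma cells, for instance, wild-type and mutant forms of the calpain-3 variant hMp84 both yield substantial full-length protein and similar fragments, while harm is largely confined to the wild type. That evidence is narrow and qualitative, so both similar and sharply different lanes remain possible here.

For each lane, we will calculate F / (F + L), where F is fragment signal and L is full-length signal. Constructs will be compared at matched times, with attached and floating cells analysed separately and empty vector defining background. Loss of fragments in the mutant will indicate dependence on activity, an unchanged ratio will point to other proteases, and a partial decline will suggest both.

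Parallel lysis in denaturing buffer will control for extraction damage. Activity will be judged by substrate cleavage, and survival by cell counts.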